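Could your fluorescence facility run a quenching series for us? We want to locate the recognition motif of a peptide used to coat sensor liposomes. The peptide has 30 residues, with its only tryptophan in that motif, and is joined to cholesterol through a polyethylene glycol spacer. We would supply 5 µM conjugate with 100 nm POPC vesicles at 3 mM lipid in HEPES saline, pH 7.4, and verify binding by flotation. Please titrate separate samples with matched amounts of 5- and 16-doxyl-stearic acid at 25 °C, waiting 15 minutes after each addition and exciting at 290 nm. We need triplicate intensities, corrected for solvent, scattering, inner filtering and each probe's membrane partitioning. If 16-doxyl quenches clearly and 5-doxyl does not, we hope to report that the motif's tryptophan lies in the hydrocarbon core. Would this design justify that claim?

A single tryptophan makes the signal assignable to the motif, and excitation at 290 nm limits any tyrosine contribution. Scattering from 3 mM lipid, absorption by the probes and unequal partitioning could each distort the comparison, but all are being corrected. At one conjugate per 600 lipids, crowding should be modest. Flotation will establish attachment to the vesicles, although cholesterol can provide that attachment while the peptide remains in water on its spacer.

The depth claim then depends on where each nitroxide meets the tryptophan. Does a label on carbon 16 quench only near the bilayer centre? Its position along the chain does not guarantee that. In fluid POPC the chain end is highly mobile, and the somewhat polar doxyl group can bend back towards the interface. A free fatty acid may also associate with a peptide in a way that favours contact with one label. Correcting for how much probe enters the membrane addresses neither possibility.

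The hoped-for pattern would itself be a reason for caution. Nitroxides quench over roughly a nanometre, comparable to the nominal separation of these labels, and their depth distributions overlap. A tryptophan in the core should usually be quenched by both, with 16-doxyl somewhat stronger. No quenching by 5-doxyl could instead mean that the tryptophan lies outside the bilayer and is reached only by the more mobile or better-bound label. Triplicates would reproduce that result faithfully, and a motif available for recognition would be reported as buried.

Burial remains possible, but this series alone would not justify the claim. The facility should run it together with one independent test of water exposure, an acrylamide titration recorded as full emission spectra, comparing the vesicle-bound conjugate with the unanchored peptide in buffer. Strong protection and a clear blue shift would make the core interpretation reasonably secure. If the tryptophan remains accessible and emits near 350 nm, it should not be assigned to the core, however clearly 16-doxyl quenches it.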